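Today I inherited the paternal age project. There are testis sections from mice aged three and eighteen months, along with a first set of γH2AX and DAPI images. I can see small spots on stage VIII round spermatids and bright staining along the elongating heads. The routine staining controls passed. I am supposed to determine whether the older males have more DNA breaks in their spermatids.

These images arise wherever the antibody binds, which might include the acrosome hugging each nucleus. That cross-reaction is unproven, and labs disagree about round spermatids, so I need to look for myself. No-primary and sex-body controls would pass either way.

I will co-stain with peanut agglutinin and examine single confocal planes by stage. Only where γH2AX tracks the acrosome will I cut that structure, plus a blur margin, out of the DAPI region. Elongating cells also carry real γH2AX from remodeling, so I will compare ages at identical steps.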